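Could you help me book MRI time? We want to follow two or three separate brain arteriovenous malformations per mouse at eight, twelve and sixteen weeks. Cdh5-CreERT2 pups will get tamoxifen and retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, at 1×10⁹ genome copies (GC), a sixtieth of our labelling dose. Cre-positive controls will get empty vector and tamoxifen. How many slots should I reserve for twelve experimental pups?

Most people would worry about effects of tamoxifen and Cre themselves, but your controls cover those.

I'd question a number carried over from a different sort of job, because it brings that job's requirements along. Programs that predict membrane-spanning helices offer a loose parallel: some score well on general benchmarks yet badly within one protein family, for reasons that remain unknown.

Your benchmark is widespread labelling, while a few lesions probably require only rare initiating events. Even a sixtieth is too much. Expect nearly 60 lesions per brain and reduced survival, leaving you with empty slots and crowded scans.

Work back from the count you want: about 3×10⁷ GC gives roughly two lesions in mice that reach adulthood. That estimate comes from few animals, so first pilot your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording whole-brain counts and survival to sixteen weeks. Then reserve twelve initial scans and two more for each expected lesion-bearing survivor, provisionally eight, plus your control scans.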